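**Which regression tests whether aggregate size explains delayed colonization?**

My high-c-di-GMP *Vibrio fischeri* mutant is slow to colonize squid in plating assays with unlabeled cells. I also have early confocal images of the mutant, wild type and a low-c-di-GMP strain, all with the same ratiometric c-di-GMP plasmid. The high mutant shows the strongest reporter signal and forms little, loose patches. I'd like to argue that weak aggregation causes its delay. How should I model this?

**Best answer**

The strain with the loose patches is also the one making the most reporter, and your colonization assays used cells without that plasmid. You may be explaining the mutant's delay with a shape it only takes when carrying the sensor. Without it, the mutant might even form your largest aggregates, which would suggest a very different explanation.

Hold off on the regression. Put plain constitutive GFP into each unlabeled strain, then image GFP and sensor versions in different squid with dose and timing held constant. Use only GFP areas and counts in your model, keeping the zeros, and spend most of your animals there.

Sensor interference is thinly documented, so see whether your mutant's two versions actually differ in area, number or compactness, then check the others. A constitutive mCherry version can arbitrate. Wherever the sensor changes morphology, drop its in-host ratios as well.

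To find out whether excess c-di-GMP causes the delay, express a heterologous phosphodiesterase and look for restored colonization against an empty vector.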